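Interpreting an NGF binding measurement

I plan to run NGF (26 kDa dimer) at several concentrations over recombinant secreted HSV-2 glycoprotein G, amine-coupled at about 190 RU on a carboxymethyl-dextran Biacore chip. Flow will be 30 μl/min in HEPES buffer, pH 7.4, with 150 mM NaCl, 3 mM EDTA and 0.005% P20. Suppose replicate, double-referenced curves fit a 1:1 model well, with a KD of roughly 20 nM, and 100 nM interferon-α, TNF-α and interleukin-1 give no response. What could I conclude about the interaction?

Following an NGF molecule into the flow cell, I see a basic protein meeting negatively charged dextran, so it might stick regardless of the glycoprotein. The less basic cytokines don't fully control for that. However, 150 mM salt screens much of the attraction, and the reference surface subtracts most matrix binding. Residual sticking would have to dominate the signal while mimicking saturable 1:1 binding across concentrations, which seems unlikely.

NGF should remain a folded dimer during its few minutes in this buffer, and it needs no metal that EDTA would remove. Could it bridge two glycoproteins, or rebind before escaping? Either would exaggerate affinity, but 190 RU is a sparse surface, the flow is reasonable, and strong bridging would usually spoil the fit. The glycoprotein, meanwhile, has experienced acidic coupling and lysine modification, which more often reduce the active fraction than create a new binding site.

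I would conclude that secreted glycoprotein G binds NGF directly, with an apparent KD of roughly 20 nM under these conditions, and selectively relative to the three cytokines at 100 nM. The fit alone doesn't establish stoichiometry, and whether binding alters NGF signalling requires a cell assay.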